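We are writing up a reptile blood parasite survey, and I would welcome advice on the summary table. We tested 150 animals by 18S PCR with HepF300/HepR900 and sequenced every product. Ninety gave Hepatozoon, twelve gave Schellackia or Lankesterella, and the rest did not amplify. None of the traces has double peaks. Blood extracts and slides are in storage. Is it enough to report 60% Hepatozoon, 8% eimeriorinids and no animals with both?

Your data cannot yet support "no animals with both." In a mixed infection this primer pair favors the eimeriorinid over Hepatozoon, its intended target, and the dominant product can sequence without double peaks.

Begin by keeping the twelve eimeriorinid identifications and marking their Hepatozoon status unknown. Next, test those extracts with a hemogregarine-specific PCR, such as HEMO. Melt-curve qPCR also works if you calibrate it with controls and sequence any second peak. Gamonts on a slide count as hemogregarine infection, but only an independent molecular negative justifies "not detected."

Combine verified positives across methods. Then give a range from positives/total to (positives + unresolved)/total. Yours currently spans 90/150 to 102/150, or 60% to 68%, and it will narrow as retests come in.

Call this detected prevalence. Conventional PCR misses light infections, probably more than it masks, so qPCR on all 150 is worthwhile. A Hepatozoon-only result does not exclude eimeriorinids either. Finally, the primer preference is thinly documented, so try known mixtures before making co-infection a headline.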